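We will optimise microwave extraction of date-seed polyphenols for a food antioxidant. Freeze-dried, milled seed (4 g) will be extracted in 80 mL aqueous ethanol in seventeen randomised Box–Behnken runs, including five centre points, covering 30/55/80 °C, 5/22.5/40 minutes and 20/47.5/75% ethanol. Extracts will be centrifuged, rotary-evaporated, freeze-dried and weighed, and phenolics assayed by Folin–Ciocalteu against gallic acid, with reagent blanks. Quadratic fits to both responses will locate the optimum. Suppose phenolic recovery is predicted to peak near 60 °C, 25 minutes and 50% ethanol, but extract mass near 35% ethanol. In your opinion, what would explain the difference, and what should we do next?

The natural reading is that the two responses measure different things. Extract mass counts everything that dissolves, and wetter solvent brings out more sugars, soluble polysaccharides, salts and some protein. Date-seed phenolics, largely flavan-3-ols and their oligomers, generally extract best at intermediate ethanol concentrations, where water swells the tissue and ethanol helps release and dissolve them. At 35% ethanol you would therefore collect more powder with a lower phenolic content.

Could the fitted shape be misleading you? With only three levels per factor, a quadratic can turn a plateau into a peak or misplace the top of a lopsided curve. That would matter most if the response changed abruptly or the optimum lay near an untested corner. Here, 60 °C, 25 minutes and 50% ethanol is only 5 °C, 2.5 minutes and 2.5 percentage points from the centre, which you measure five times. Extraction changes smoothly over such small steps, so the predicted recovery is closely anchored to real measurements. The exact maximum could lie a little to one side, but on a broad summit that costs little yield. The centre replicates also supply the error estimate for the usual lack-of-fit test.

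Next, run about three independent extractions at the predicted phenolic optimum and compare their mean with the model's prediction interval. Report gallic acid equivalents both per gram of dry seed, for recovery, and per gram of extract, for potency. Then measure antioxidant performance, ideally by following oxidation in the intended food.

The solvent-selectivity explanation holds. Since the product is an antioxidant, take forward roughly 60 °C, 25 minutes and 50% ethanol, because the extra mass at 35% is mainly material you do not need.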